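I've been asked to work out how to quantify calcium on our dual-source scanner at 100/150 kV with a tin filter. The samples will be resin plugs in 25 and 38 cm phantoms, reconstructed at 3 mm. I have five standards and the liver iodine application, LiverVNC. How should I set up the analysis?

I'd be using a tool whose expectations come from a different subject, and those tend to survive into the answer. Immunologists can similarly overpredict rejection of therapeutic antibodies in macaques by generalising from HIV antibodies, possibly because those are unusually mutated.

Here the size correction expects iodine, so I suspect identical calcium plugs would disagree between phantoms. With tin filtration, I don't know which way.

The dual-energy ratio rises with size in sequential 80/140 kV scans yet falls with a split filter. At abdomen size, the first leaves residual calcium and reads about a fifth low, and the second can saturate at either limit. I'll therefore measure my own trend, fitting the standards' low-energy against high-energy HU in both phantoms. With the iodine correction off, each size gets its own slope and concentration calibration. Subtracted plugs should then match calcium-free resin.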